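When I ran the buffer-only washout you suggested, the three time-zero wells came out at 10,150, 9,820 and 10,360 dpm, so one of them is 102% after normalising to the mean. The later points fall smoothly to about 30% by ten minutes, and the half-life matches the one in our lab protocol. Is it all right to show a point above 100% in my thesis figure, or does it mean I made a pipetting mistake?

Yes, it's fine to show it, and it doesn't suggest a pipetting mistake. When you normalise to the mean, at least one well has to lie above 100% unless all three are identical. Your mean is 10,110 dpm, so the wells are 100.4%, 97.1% and 102.5%. That is a coefficient of variation of about 2.7%, which is very good for a cell assay. The smooth decline and matching half-life also say the experiment worked.

Plot all three points as they are, without capping or dropping any, and let the y-axis run to 110% or 120%. When fitting the curve, let the starting value vary rather than fixing it at 100%, since time zero has measurement error too.

The legend could read, "Cell-associated radioactivity is expressed as a percentage of the mean at time zero. Points show individual wells from one experiment." If you combine several days, normalise each to its own time-zero mean and report the half-life as the mean and SD across experiments.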